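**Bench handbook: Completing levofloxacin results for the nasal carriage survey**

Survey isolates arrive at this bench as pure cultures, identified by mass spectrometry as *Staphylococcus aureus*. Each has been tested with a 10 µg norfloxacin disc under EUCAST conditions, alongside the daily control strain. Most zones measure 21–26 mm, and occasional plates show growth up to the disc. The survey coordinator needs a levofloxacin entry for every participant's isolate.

1. Read the species name first, because it determines how far a passing zone can be trusted. In *S. pettenkoferi*, which normally gives about 36 mm, a reading in the low twenties can conceal levofloxacin resistance and calls for a minimum inhibitory concentration (MIC). These isolates are *S. aureus*, for which the screen is well validated and such readings are ordinary. The routine rule therefore applies.
2. Verify that the day's control is within range, since faulty discs or agar would distort every measurement.
3. For zones of 17 mm or more, enter levofloxacin as "susceptible, increased exposure" (I). EUCAST permits this inference, so no confirmatory MIC is needed.
4. For zones under 17 mm, test levofloxacin itself. The survey requires an answer for that drug, and some isolates resist norfloxacin alone.
5. Save the diameter and species with each entry, noting whether the category was inferred or measured. This lets the coordinator trace the basis of every result.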